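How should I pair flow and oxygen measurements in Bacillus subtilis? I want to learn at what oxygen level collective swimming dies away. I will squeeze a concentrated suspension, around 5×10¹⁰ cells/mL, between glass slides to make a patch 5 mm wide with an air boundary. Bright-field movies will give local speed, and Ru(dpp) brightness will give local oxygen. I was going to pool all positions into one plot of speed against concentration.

Keep dense patches of nonswimming cells out of that plot until you have shown that you can read oxygen there. With confined E. coli, the interior goes anoxic and cells stop and concentrate, yet the dye dims as though oxygen were present. Something similar is plausible in Bacillus. It would place stalled cells at apparently generous oxygen levels and distort your threshold.

1. Use your movies to delineate the nonswimming interior for every dye frame. Look for active swimming, as nearby flows can push inactive cells around.
2. Show that area as inferred anoxic on your maps, and take no data points from it.
3. Calculate oxygen in the active border. It should drop towards zero going inward, so inspect any rebound for crowding.
4. Prepare sealed, completely deoxygenated slides of dye alone and dye with cells settled as thickly as in the interior. Restore the excluded points only if your calibration, corrections included, assigns zero to both.

Estimate the threshold from paired speed and oxygen values in the active border.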